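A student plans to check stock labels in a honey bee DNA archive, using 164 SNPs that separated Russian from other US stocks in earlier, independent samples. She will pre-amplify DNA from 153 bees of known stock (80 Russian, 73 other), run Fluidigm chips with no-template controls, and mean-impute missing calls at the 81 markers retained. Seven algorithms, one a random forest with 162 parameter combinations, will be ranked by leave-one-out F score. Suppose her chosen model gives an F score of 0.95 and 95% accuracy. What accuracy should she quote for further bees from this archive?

If further bees were classified much less accurately despite clean no-template controls, the first step to examine would be model selection. The same 153 bees both choose the winner and supply its score, so some of its success could be luck that no laboratory control would reveal.

The scope for that luck is limited. An accuracy of 95% means about seven or eight errors, with a standard error of roughly 1.8 percentage points. The 162 forest settings are far from independent attempts, since they use the same genotypes and will mostly misclassify the same ambiguous bees. The other algorithms will overlap heavily too. Choosing the best probably gains one to three bees, or roughly one to two points. For a model that is really 85% accurate to reach this score, it would need about 15 lucky calls, which is implausible among such similar candidates.

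A larger bias could arise if the markers had been picked from thousands using these same bees. Here, however, they were discovered in independent samples, so there is prior evidence of a real stock signal. Retaining 81 on ordinary genotyping quality grounds does not compromise that independence. Imputing overall marker means uses no stock labels, and each held-out bee contributes only about 1/153 of a mean, so that leakage is negligible.

She can reasonably quote about 95% accuracy for further, comparable bees from this archive, with an approximate 95% interval of 90 to 98%. She should describe it as the leave-one-out estimate for the selected model, noting that selection may have added a point or two. That is good enough for checking labels, with any disagreement treated as a reason to re-examine the sample.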